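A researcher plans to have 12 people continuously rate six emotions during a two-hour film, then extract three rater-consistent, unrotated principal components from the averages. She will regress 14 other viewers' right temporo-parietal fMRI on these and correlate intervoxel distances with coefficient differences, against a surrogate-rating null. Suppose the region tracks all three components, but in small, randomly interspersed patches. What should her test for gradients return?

Her test should return no significant gradient for any of the three components, apart from occasional chance positives, even though the regression shows that the region tracks them.

The regression and the gradient test ask different questions. The regression asks whether a voxel's activity follows a component over time. The gradient test asks whether voxels that lie farther apart have more dissimilar coefficients. With small, randomly interspersed patches, two voxels stop resembling each other once their separation exceeds the patch size. Beyond that, a pair on opposite sides of the region differs no more, on average, than a pair a moderate distance apart. Most pairs lie in this flat range, so the overall correlation should be near zero.

The raw value may be slightly positive, because immediate neighbours can share a patch and fMRI signals are spatially blurred. The surrogate ratings are fitted to the same images, so their coefficient maps inherit that local smoothness, and the observed correlation should generally sit within their distribution. If the patches are smaller than a voxel, they will partly average out, weakening the measured preferences without creating a spatial trend.

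One might wonder whether leaving the components unrotated affects this, since a different choice of axes gives different coefficient maps. That would matter for naming the dimensions of a gradient, if one existed. Here, however, rotation would only replace the three maps with weighted sums of themselves, and a weighted sum of maps with no large-scale spatial order has none either. An orthogonal rotation would also leave Euclidean distances between voxels' three-coefficient profiles unchanged. The choice of axes therefore cannot be hiding a gradient in this region.

She should find reliable encoding of the emotion components, with no evidence that they are laid out as smooth gradients across the right temporo-parietal cortex.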